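A plant pathologist would naturally assume that an overall severity score captures resistance to a virus. Yet a resistance gene can sharply reduce yellowing and viral load while leaves curl much as before. The persistent curling dominates the score, and good protection looks poor. Any summary that mixes responsive and unresponsive components understates the response.

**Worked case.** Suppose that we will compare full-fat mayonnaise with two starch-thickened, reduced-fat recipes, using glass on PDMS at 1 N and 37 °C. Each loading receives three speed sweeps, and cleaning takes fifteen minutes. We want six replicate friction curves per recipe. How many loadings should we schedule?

Two would suffice only if consecutive sweeps measured the same thing. But shear and warmth alter the sample, and friction falls proportionally further in thickened reduced-fat mayonnaise. Sweep 1 corresponds to yellowing, since it shows the full-fat advantage clearly. Later sweeps correspond to curling, since they can barely distinguish the products. Their joint mean would overrate the reduced-fat recipes, and rejecting sweep 1 as running-in would be like scoring curling alone.

Schedule six fresh loadings per recipe, eighteen altogether, drawn from independently made batches, such as two loadings from each of three. Precede every sweep with five minutes of rest. Keep all three sweeps as distinct states of the material, and calculate a mean and standard deviation across loadings for each sweep number. Then compare recipes within each number, starting with the first.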